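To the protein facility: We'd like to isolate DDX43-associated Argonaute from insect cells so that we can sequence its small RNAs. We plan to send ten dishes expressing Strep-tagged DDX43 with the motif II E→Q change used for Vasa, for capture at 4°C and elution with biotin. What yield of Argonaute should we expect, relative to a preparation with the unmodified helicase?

Any forecast of a gain would assume that a trap transfers between related enzymes. Conserved catalytic residues make the loss of activity fairly predictable. Partner binding also depends on the rest of the protein, so equally inactive relatives can retain quite different company.

For Vasa, this change holds complexes together. For DDX43, expect less Argonaute than with wild type, even though the mutant barely hydrolyzes ATP and still clamps RNA. We can't put a figure on the shortfall, and whether added ATP would repair it is unknown. You would have less material for the library and could miss its rarer RNAs.

Please send a small pellet expressing full-length wild type first. We'll lyse one third with 1 mM EDTA and neither magnesium nor ATP, which may stall complexes already assembled in the cells, and keep EDTA through three washes. Another third will get 5 mM magnesium acetate instead, and the last will get magnesium plus AMP-PNP, because some helicase partners depend on nucleotide while others leave when it binds. We'll scale up the condition with the best Argonaute enrichment over a no-bait control, after correcting for captured helicase.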